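A hasty reader sees sugar-treated soil release less carbon dioxide from its own organic matter and concludes that decomposition has slowed. Yet nitrogen release can rise, possibly because microbes burn the sugar while still dismantling organic matter. A treatment can uncouple a process from its customary sign.

**Exercise**

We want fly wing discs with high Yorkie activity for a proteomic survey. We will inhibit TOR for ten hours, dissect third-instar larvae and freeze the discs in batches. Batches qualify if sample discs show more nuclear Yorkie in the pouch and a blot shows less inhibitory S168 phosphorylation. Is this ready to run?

**Solution**

Both criteria are proxies, and a broad metabolic treatment can break their link to the activity wanted. They resemble the carbon dioxide, although they precede the process instead of following it. The direction has to be learned: TOR inhibition makes Yorkie more nuclear and less phosphorylated while its target binding and transcription fall. We would collect low-activity discs and label them high.

Choose another treatment, and qualify batches using fj-lacZ, ex-lacZ and a minimal diap1 enhancer reporter, each validated by Yorkie knockdown. If readouts conflict, measure enhancer occupancy by chromatin immunoprecipitation. Do not rely instead on the targets DIAP1 protein and bantam, since excess TOR activity lowers both without detectably inhibiting Yorkie.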